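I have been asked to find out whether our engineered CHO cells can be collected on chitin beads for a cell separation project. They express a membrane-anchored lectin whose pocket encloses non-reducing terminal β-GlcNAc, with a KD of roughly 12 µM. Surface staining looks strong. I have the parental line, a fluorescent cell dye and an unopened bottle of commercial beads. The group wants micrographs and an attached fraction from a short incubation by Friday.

First I must partly digest the beads with chitinase, saving some untouched for comparison. My lectin can use only one tip of each long chain, and many tips will be hidden in crystalline material. At this affinity a cell needs several within reach. Abundant receptor cannot make up for their absence, so beads that are merely rinsed could stay bare.

I will try a Trichoderma viride endo- and exochitinase mixture at 0.1–1 mg/mL, pH 6 and 25 °C, pulling samples at 15, 60 and 240 minutes. Those settings are only a starting guess. Then I will wash well to keep soluble digestion products from occupying the pocket.

Both cell lines go onto both kinds of bead. After two identical gentle washes, I will score attached/(attached + free) over about ten fields, which describes only the cells remaining. I want the lightest treatment that gives whole beads and a clear gap between engineered and parental cells.

I am extrapolating from narrow evidence in yeast, so I will also check that free GlcNAc blocks any attachment before recommending this for separation.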